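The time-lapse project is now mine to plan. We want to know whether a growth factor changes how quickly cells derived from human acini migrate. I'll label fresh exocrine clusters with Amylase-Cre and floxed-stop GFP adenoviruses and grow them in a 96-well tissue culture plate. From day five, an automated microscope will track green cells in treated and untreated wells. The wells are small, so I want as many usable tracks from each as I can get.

Every track needs a labelled cell, and the choice that affects that supply comes well before the microscope. I have fresh human clusters, the Amylase-Cre and reporter pair, and warm plating. Under those conditions, spending the night with virus at 4°C labels more cells than spending it at 37°C. Filming them afterwards doesn't alter that, and routine warm transduction would just give me fewer to follow.

On isolation day, I'll estimate cell numbers and set aside some clusters for reporter alone. The rest will get both viruses in one batch, at a multiplicity of infection of 100 apiece, so treated and untreated wells start from the same labelling. Both tubes go into the refrigerator overnight.

In the morning I'll wash the clusters and dispense them straight into the imaging plate. Parking them in suspension until the microscope is free is tempting, but I can't assume the overnight advantage carries over to floating cells. I won't trim the exposure to fit an afternoon either.

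The plate then gets five days at 37°C. GFP barely appears in cells held cold, so a dark tube on the first morning would be no reason to abandon the run.

On day five I'll image the reporter-only wells first. The software would track a leaky cell as readily as a true acinar descendant, so any leak has to be resolved before filming. Next I'll score the green fraction, and then add the growth factor and begin recording. For choosing the number of fields, I'll assume about three labelled cells per ten. They should be duct-like by then, so I'll describe them as acinar-derived.

Cold may buy time before the Amylase promoter shuts off, though easier delivery of virus is also possible, and my movies won't distinguish the two. I'm reserving refrigerator space for isolation night and the microscope for five days after plating.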